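An effect is underestimated whenever the comparison group has already been pushed in the same direction. Fly neurons, for example, are silenced with tetanus toxin, and an inactive version serves as the control. Yet that version can itself weaken larval attraction to pheromones, possibly through indirect toxicity. Without animals expressing neither protein, normal attraction and the total deficit are both understated.

Consider a case in budding yeast.

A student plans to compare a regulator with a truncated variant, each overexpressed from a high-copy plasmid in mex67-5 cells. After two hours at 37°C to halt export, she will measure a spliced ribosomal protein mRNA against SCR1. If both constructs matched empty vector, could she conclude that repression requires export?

Her empty-vector cells resemble the control larvae: they are treated as normal despite a substantial intervention. If arrest alone removes most of the mRNA, strong and weak regulators will both appear inactive, so her conclusion would not follow. Unlike the fly case, adding an untouched group is insufficient, because it reveals the loss without restoring any signal to repress.

The nuclear exosome can degrade transcripts that cannot leave the nucleus. Findings vary between laboratories, so she should check that deleting the exosome nuclease Rrp6 raises the target in arrested empty-vector cells. If it does, she should test both constructs in mex67-5 rrp6Δ, with single mutants and wild type alongside. A pilot should identify a harvest, perhaps near one hour, when old mRNA has largely gone but the control retains plenty of spliced transcript.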